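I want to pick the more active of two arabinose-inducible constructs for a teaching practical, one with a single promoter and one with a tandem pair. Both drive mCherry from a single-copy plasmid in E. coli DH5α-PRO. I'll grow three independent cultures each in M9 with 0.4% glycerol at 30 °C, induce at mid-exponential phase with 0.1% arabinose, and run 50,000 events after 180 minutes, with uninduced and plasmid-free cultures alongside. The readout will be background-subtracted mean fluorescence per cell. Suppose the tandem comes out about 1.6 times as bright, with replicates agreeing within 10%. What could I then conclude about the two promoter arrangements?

I could conclude that the tandem is the more active construct under these conditions, giving about 60% more mCherry per cell at 180 minutes, and I would pick it for the practical. That gap is well beyond the 10% spread among independent cultures, and the plasmid-free subtraction removes autofluorescence.

Could the tandem cells simply be bigger? They would need roughly 60% more volume to explain the whole difference. Both constructs are in the same strain, medium and temperature, with the same arabinose dose and timing, and mCherry from a single-copy plasmid is a light burden. Nothing here should change size by anything like that much, so promoter output is the sensible explanation.

The 1.6-fold figure describes each arrangement as a whole, without telling me how much each promoter in the pair contributes. That is all I need for choosing between them, and the uninduced cultures will give me the fold induction to show the class. I'll prepare the practical with the tandem, using 0.1% arabinose for three hours.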